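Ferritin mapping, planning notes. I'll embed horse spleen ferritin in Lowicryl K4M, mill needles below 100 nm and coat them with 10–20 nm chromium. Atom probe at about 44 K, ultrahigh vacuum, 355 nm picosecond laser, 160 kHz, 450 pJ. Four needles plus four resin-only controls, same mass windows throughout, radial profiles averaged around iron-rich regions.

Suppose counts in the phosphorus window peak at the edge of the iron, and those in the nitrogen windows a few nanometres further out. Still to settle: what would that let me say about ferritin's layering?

Atom probe grew up on metals, which conduct heat well, evaporate fairly evenly and give mostly atomic ions. Your mineral-in-polymer specimen does these things poorly. Laser heating could produce tails that spill into neighbouring windows, but iron tails would follow the iron, and resin tails would appear in your controls. Neither readily makes two separate shells.

Organic fragments also share your windows, notably CH3O with phosphorus at 31 Da and CH2 with nitrogen at 14 Da. However, K4M is essentially free of nitrogen and phosphorus, and its background should rise outward to a plateau. Field changes near the core could alter fragmentation, but distinct peaks above the resin level, in the positions you describe, are more plausibly ferritin. Compare ion fractions, and check the peak position at 31 Da.

Uneven evaporation of mineral and polymer will distort distances, perhaps by a nanometre or two as a rough estimate. That should blur the layers without reversing them.

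Provided both peaks exceed the resin background, you could report an iron-rich core with phosphorus enriched near its surface, surrounded by nitrogen-bearing protein. That fits a core up to about 8 nm across within a 12 nm shell. Present it as the average radial order, with approximate thicknesses.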